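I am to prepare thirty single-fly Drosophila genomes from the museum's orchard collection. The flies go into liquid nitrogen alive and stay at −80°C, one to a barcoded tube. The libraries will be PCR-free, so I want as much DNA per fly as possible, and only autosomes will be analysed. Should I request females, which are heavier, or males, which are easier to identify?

I would be choosing preserved specimens by bulk. That can mislead when preservation takes time, because a larger body may stay moist, and keep decaying, for longer. Among old pinned Drosophila, a 1 mg male can give a good genome while females supply most of the weak ones, possibly for that reason. Labs differ on this, so with pinned flies I would check it in a shallow run.

But that explanation needs an interval in which the animal lies dead and damp at room temperature. These flies have none. Both sexes freeze within seconds and remain frozen, so a female's extra tissue has no extra time to rot.

I'll request thirty females, carry them on dry ice and extract as usual. With no air-drying in their history, I can choose by mass.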